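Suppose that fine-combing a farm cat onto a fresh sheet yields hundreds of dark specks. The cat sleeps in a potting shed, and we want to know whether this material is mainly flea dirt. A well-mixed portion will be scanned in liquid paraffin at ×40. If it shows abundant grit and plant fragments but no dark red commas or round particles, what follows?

Carryover from an earlier patient is the obvious worry, but the fresh sheet disposes of it.

The case also rests on a negative visual search through mixed material. Such searches can fail when targets are rare, probably because one or two are easily overlooked. That is why lightly contaminated dog brushings warrant a wet-paper test as well.

Here, however, scarcity is not at issue. If most of those hundreds of specks were flea dirt, the slide would be crowded with it, and microscopy ordinarily suffices at that level. Scan the whole coverslip in rows, with moderate light and the condenser lowered. Given the supposed result, report that the material is not mainly flea dirt, with no second test.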